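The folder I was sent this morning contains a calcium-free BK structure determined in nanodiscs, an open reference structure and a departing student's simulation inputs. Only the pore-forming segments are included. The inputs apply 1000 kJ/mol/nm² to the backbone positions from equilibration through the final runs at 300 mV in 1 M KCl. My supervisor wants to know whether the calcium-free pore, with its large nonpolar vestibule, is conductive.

The backbone force constant is still switched on in production. That alone could decide the answer, because the vestibule may dry only when its helices edge together and present their hydrophobic faces. Held apart, they can sustain an open-sized current in a pore that would otherwise shut. Free side chains do not rescue this.

I will keep that setting for the first 50 ns, then run both structures with no protein position restraints or voltage for a minimum of 200 ns. Water count, helix separation, side-chain direction and hinge hydrogen bonding must all settle. Five to ten unrestrained microsecond replicas will follow under the student's voltage and salt conditions, giving current as net charge passed over time.

I am looking for hydration and current that are both well under the reference values. A couple of dozen lingering waters would not rule out closure. I also need an intact tetramer, slight and reproducible tightening that the reference lacks, and no lipid tails causing the drying. My report will describe the deposited and relaxed conformations separately.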